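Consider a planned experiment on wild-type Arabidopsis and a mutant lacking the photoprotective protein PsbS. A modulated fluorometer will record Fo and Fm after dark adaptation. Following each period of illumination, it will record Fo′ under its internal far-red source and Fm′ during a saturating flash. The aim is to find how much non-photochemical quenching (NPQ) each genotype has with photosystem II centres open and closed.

A fluorescence signal is proportional to the measuring light that excites it.

**1. How could this distort NPQopen = (Fo/Fo′ − 1) × Fm/Fo?**

Switching on an internal far-red source can make the measuring light slightly stronger. Fo′ is then overstated relative to Fo, and NPQ is understated. The proportional loss is greatest in weakly quenched leaves, where Fo/Fo′ barely exceeds one.

**2. How would you detect and handle this?**

Cycle far-red repeatedly at working settings on an inert fluorescent standard and a non-fluorescent blank. Steady signals from both mean no correction is needed. Otherwise, the remedy to attempt first is to remove the blank offset and divide far-red readings by the standard's remaining on/off ratio. Accept it provided it cancels the step on another standard of different brightness.

**3. Should the corrected value equal NPQclosed = Fm/Fm′ − 1?**

No. In wild-type Arabidopsis it stays about a third smaller, and relaxation during reopening is not the reason. The difference depends on genotype, so the wild-type ratio cannot convert the mutant's values. Report both quantities separately for each genotype.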